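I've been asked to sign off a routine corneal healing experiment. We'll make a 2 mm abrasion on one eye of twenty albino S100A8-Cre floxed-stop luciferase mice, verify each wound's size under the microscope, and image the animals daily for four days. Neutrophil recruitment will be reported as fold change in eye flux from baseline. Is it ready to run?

Uneven wounding is the obvious objection, but every abrasion will be measured, so I can let that go.

What bothers me is that we're crediting all the light in a region to one tiny structure inside it. Wherever adjacent material emits as well, the reading may mostly describe that material. Its brightness can hide a true response, and its fluctuations can pass for one.

The cornea is bordered by eyelids, with snout and ears close by, and this line has luminous skin even at rest. In uveitis it doesn't reliably tell the affected eye from the other in a live mouse, despite abundant neutrophils. The skin is probably responsible, though nobody has established that. A surface wound might be easier to see, so I can't assume failure. Still, we could miss the influx, or plot a day when the whole head was brighter as recruitment.

It isn't ready, then. The driver has to earn its place by contrast in the living animal, and in uveitis it's LysM-Cre that does so, for all its lesser specificity. I'll ask for a few mice of each line, imaged with ears and snout shielded. We'll replace fold change with wounded-eye flux minus fellow-eye flux, divided by that session's head fur flux. That value should rise above baseline and unwounded controls and track corneal flow cytometry. If it stays flat, we'll image cleaned globes to see whether surrounding tissue was concealing a difference. The twenty mice can wait until one line passes.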